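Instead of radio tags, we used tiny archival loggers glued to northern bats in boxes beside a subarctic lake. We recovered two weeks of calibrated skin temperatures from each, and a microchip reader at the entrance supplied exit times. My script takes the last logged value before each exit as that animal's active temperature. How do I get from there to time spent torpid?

Change the reference first. Whatever device measures it, skin can be cold at exit in your climate, and days of torpor can make the mode cold too. Both then conceal torpor.

Take the 80th percentile of each animal's entire valid download, subtract 3°C, and sum sustained periods below that line (at least two readings at 10-minute spacing). Inspect every plot to confirm that the percentile sits among truly warm values, which needs over a fifth of the record to be warm. If it doesn't, report a minimum duration. These constants are unvalidated, so try alternatives.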